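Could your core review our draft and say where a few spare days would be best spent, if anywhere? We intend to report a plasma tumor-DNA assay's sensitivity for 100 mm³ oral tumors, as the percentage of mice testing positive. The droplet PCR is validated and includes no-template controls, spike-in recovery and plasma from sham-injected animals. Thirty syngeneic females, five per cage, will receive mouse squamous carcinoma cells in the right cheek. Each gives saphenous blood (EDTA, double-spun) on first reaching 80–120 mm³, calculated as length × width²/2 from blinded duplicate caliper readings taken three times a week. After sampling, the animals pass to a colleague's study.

The reported percentage has two ingredients, a plasma result and a tumor size. Droplet PCR registers target molecules, and your no-template controls, spike-ins and sham plasma address contamination, recovery and background. Double-spun EDTA plasma limits cellular DNA. A small saphenous sample may miss rare copies, but that is part of the sensitivity of the assay as performed.

The calipers register the outside dimensions of a lump in a cheek. For that to mean 100 mm³ of tumor, the jaws must span the tumor's edges, the enclosed tissue must be tumor, and its depth must resemble its width, as the formula assumes.

Has any of this been shown? A cheek tumor can grow inward toward the mouth or into muscle, where calipers cannot follow, while skin, overlying tissue and swelling can inflate the reading. The scale matters: a round 100 mm³ lump is about 5.8 mm across by your formula, and if one millimeter of that is other tissue, the tumor is about 55 mm³. Hidden inward growth would err the other way and flatter the assay.

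Don't blinded duplicates protect you? They limit expectation bias and random error, but both readings can share the same anatomical error. Measuring three times a week helps catch the window without showing that the window is correctly placed. More mice would only tighten the interval around a possibly mislabeled figure, and cage effects are a smaller concern with six cages.

Would anything later reveal the problem? The animals pass to a colleague, so no tumor is excised at the sampled size, and later necropsy cannot recover it. Size is part of your headline claim, yet it has no independent measurement.

Spend the spare days on three-dimensional ultrasound, or MRI, of the first eight or so mice to reach the window, just after bleeding and blind to the caliper values. If imaged volumes agree within roughly your 20 percent window, continue as drafted. If they are offset or widely scattered, time the remaining bleeds by imaging and report sensitivity against imaged volume.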